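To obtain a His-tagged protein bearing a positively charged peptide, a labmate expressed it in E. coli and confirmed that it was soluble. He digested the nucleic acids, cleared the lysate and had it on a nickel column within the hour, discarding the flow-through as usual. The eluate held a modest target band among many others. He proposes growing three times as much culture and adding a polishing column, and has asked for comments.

The discarded fraction may have held much of his product. Cationic fusions can stay in solution while binding nickel weakly, perhaps because the tag is inaccessible. Nuclease and quick handling do not guarantee binding. More culture would repeat the loss, and polishing cannot retrieve it.

I recommend splitting the next lysate before it reaches the centrifuge. One half follows his current procedure. The other receives one part 2% sarkosyl per nine parts lysate, giving 0.2%, and turns gently for 15–18 hours at room temperature with EDTA-free protease inhibitors. He should then spin, filter, load and wash it, and elute with a gradient reaching 500 mM imidazole in buffer containing 0.2% sarkosyl. Dialysis removes this mild detergent, and the protein generally keeps its fold.

Support comes from a handful of scaffolds, without a direct comparison against nuclease, so his own halves should decide. He should blot each flow-through and wash, and calculate yield as eluted protein times fractional purity. He should also check the dialyzed product for clipping, aggregation and activity.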